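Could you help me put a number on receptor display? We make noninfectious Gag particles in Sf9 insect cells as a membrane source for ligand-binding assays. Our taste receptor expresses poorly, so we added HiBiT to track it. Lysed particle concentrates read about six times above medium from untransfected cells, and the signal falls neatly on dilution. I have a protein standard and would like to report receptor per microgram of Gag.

First find out what your particles read without the tag. Untagged MMLV/VSV-G particles can give lytic HiBiT signal that medium blanks miss, and it can dilute just as neatly. Whether your insect-cell particles do likewise is unknown, but a sixfold margin over medium cannot exclude it.

Prepare three independent batches expressing untagged receptor beside your tagged batches, with identical concentration steps. Quantify Gag in each by ELISA or calibrated immunoblot. Put everything on one plate at full, one-tenth and one-hundredth strength, including buffer and standards.

Remove the buffer value and keep the readings that are linear. Multiply each untagged reading by the ratio of tagged to untagged Gag input, then subtract the mean of these from the tagged reading. The difference counts as receptor only if it exceeds three standard deviations of the scaled untagged batches. In that case, convert it with your standard and divide by micrograms of Gag, backing up a marginal result with a receptor blot. If it falls short, report no receptor detected above particle background.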